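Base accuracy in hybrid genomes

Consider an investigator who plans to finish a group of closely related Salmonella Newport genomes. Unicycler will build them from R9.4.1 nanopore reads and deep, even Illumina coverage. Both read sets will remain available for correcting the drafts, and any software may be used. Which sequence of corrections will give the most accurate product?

A verdict reached after each separate correction would reject a useful step. In these Newport assemblies, the long-read polisher medaka increases errors from tens to roughly two thousand. Yet subsequent short-read polishing with NextPolish leaves several times fewer errors than NextPolish achieves alone. The last program must undo medaka's damage, so omit medaka when only Pilon, ntEdit or no short-read polisher will follow. Given a free choice, apply one medaka round with the basecaller's matching model, and finish with four rounds of NextPolish or POLCA.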